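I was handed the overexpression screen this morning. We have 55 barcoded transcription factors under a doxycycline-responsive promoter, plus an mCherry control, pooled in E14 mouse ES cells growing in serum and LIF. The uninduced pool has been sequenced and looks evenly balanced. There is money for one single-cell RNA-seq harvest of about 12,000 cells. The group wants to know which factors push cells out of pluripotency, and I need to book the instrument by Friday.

Most people would induce for four or five days, since LIF resists differentiation, and I nearly booked that. But strong factors rewrite expression within 12–24 hours even in LIF. Afterward their cells cycle slowly and die more often, while everything else keeps expanding.

I can afford roughly 200 cells per construct. If a factor costs one doubling a day, I should expect about 100 on day 1, 25 on day 3, and six on day 5. Waiting would cost me my best candidates, so my one harvest goes at 24 hours.

Support for that timing is narrow, and our induction could be slower. I'll first induce a few known strong and weak factors separately, check markers, counts, and death at 12, 24, 48, and 72 hours, and adjust to the earliest clear response.

For analysis, I'll drop the screened genes, compute 50 principal components, and standardize each cell's distance from the control centroid against the controls' distances. Hits need a Mann–Whitney adjusted P below 0.01. I'll list cell counts and check that pluripotency markers actually fall.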